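A cytometrist naturally assumes that a tightly binding antibody counts every receptor. But the immune receptor Siglec-1 clings to sugars on its own cell, and these partly hide it from one such antibody. Remove the sugars and staining climbs, as though the cell had made more receptor. The general point is that a difference in access can impersonate a difference in quantity.

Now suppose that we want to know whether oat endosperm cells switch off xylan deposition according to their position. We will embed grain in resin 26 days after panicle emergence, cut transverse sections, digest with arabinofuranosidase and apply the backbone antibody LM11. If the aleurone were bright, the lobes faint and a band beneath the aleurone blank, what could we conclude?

Notice that we would be comparing amounts through one binding site, in cells that may decorate their products differently. Whichever cells cover the site most will appear to make least. Xylan is our receptor, and its side groups are the interfering sugars. We might therefore announce a developmental switch in cells that have deposited xylan perfectly well. And there is a complication, because xylan carries several kinds of attachment. Our enzyme removes just one, so a brighter picture need not be a complete one.

In fact, those three to four layers in oat label strongly after NaOH. Acetyl removal is the probable reason, although alkali also cleaves other esters and loosens walls. So before drawing any conclusion, take adjacent sections, swell them in 2 M urea for half an hour, and wash. Begin with 0.1 M NaOH for 30–60 minutes, wash until neutral, apply LM11, and read the distribution from those sections.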